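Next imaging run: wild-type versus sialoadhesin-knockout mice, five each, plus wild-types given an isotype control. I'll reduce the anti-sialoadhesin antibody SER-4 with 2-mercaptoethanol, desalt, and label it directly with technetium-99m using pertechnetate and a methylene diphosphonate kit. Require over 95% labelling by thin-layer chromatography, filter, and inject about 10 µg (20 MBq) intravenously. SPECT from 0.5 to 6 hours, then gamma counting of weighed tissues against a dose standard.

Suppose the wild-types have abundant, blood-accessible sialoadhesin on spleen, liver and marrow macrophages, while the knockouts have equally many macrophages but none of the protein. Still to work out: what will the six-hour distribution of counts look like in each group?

Wild-types given SER-4 should have counts concentrated in spleen, liver and marrow, with little left in blood. Spleen will probably be highest per gram, while the much larger liver will probably hold the most in total. Knockouts given SER-4 and wild-types given the isotype control should resemble each other, with high blood counts, a visible heart and much less uptake in spleen and marrow. Their livers should also be lower, though still clearly visible.

The difference comes from binding. Ten micrograms of IgG is only about 70 pmol, and abundant antigen on macrophages exposed to blood should capture much of that early in the imaging series. Without a target, IgG circulates for days, so at six hours much of it will still be in plasma. Counts in control heart, lung, liver and spleen will largely reflect the blood in those organs. All groups should show some kidney and bladder activity from technetium released as small species, and little in muscle.

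The knockouts still have all their macrophages, so could Fc receptors capture enough antibody to erase the difference? That would require rapid uptake of monomeric IgG, but this small dose competes with a large excess of the mouse's own immunoglobulin. Fc-mediated uptake should add only modest background, shared by all three groups, and won't reproduce the rapid clearance caused by antigen binding.

I'll express the results as percentage of injected dose per gram and as tissue-to-blood ratios. Six hours is about one half-life of technetium-99m, so raw counts will have halved, which counting against the dose standard corrects for. Spleen-to-blood ratio should separate the groups most sharply, because binding raises the spleen value and lowers the blood value together. Marrow should follow the same pattern, although counting whole femurs will dilute its signal per gram.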